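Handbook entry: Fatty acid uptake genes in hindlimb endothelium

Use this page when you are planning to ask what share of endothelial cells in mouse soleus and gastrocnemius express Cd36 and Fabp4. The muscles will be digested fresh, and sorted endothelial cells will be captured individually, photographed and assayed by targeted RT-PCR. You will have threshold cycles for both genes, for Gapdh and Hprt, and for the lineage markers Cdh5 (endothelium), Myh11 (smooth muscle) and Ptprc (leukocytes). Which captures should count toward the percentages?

A percentage taken straight from all captures would count empty sites, failed reactions and stray cells as endothelium. Ordinary exclusion by lineage marker, together with basic quality control, deals with these.

Such exclusion goes wrong in fresh mouse aortic endothelium, where targeted single-cell RT-PCR finds low Myh11 throughout and the rule removes the entire population. Soleus and gastrocnemius are skeletal muscles. Roughly four fifths of endothelial cells sorted from mouse skeletal muscle show their own lineage marker alone, so the standard procedure applies.

1. Use primers that span introns. This keeps genomic DNA from being read as transcript, which matters when detection alone decides whether a cell stays.

2. Accept only captures whose photograph shows exactly one cell. Two cells in one reaction give a blended profile that belongs to neither.

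3. Require both Gapdh and Hprt. Without these reference genes, a missing Cd36 signal could simply reflect degraded RNA or a failed reaction.

4. Require Cdh5. The sorter lets some other cells through, so each capture needs its own evidence of being endothelial.

5. Reject every capture with detectable Myh11 or Ptprc, however late the signal appears. This is the main protection against crediting endothelium with another lineage's transcripts. In this tissue it costs only a minority of cells, so there is no need for a smooth muscle comparison or a graded threshold.

6. Record the number removed at each step for each mouse. Readers can then see how the denominator was reached.

7. For each mouse and muscle, divide the number of retained cells positive for Cd36 by the total retained, and multiply by 100. Repeat for Fabp4. Because cells from one animal are not independent replicates, report these percentages mouse by mouse.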